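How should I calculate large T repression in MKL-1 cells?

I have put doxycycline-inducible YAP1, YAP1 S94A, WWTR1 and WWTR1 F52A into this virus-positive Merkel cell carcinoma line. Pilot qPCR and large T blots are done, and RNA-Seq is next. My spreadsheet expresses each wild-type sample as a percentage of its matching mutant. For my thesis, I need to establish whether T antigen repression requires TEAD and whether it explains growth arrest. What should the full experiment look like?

Best answer: Change your denominator first. These mutants can raise T antigen RNA and large T protein, while the wild-type proteins roughly halve the transcripts. If a mutant hypothetically doubled expression, your spreadsheet would turn twofold repression into fourfold.

1. Add inducible GFP in the same vector, and grow all five lines with and without doxycycline. Choose replicate numbers from your pilot variance.

2. Harvest RNA around day 3, before viability drops. Measure protein, viability and EdU incorporation around day 6, using enzymatic dissociation to break up the dense wild-type clumps. Expect weaker growth suppression from WWTR1.

3. Verify that only the wild-type proteins induce CCN1. A mutant can leave CCN1 and growth unchanged and still affect large T.

4. Compute L = log2(induced/uninduced) per line. Report W = L(wild-type) − L(GFP) and M = L(mutant) − L(GFP) separately, with two-sided tests, and check that the blots agree with the RNA.

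5. Read the signs. Negative W with M at or above zero supports TEAD-dependent repression, and positive M also reveals mutant activity. Similar shifts in both point to a TEAD-independent effect or overexpression stress.

6. For RNA-Seq, contrast every construct with GFP, using, say, a twofold change and adjusted P ≤ 0.05. Drop a wild-type hit only if its mutant moves it the same way.

7. Restore large T from a constitutive promoter, alongside an RB1-binding-defective version, and confirm by blot that levels hold. With YAP1, expect partial growth rescue that requires RB1 binding, with continued clumping.

The mutant-driven rise is unexplained, and the evidence comes mostly from one cell line, so measure its size in your own stock. Also avoid calling the repression direct. TEAD dependence does not show that, and the viral control region has no consensus TEAD motif.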